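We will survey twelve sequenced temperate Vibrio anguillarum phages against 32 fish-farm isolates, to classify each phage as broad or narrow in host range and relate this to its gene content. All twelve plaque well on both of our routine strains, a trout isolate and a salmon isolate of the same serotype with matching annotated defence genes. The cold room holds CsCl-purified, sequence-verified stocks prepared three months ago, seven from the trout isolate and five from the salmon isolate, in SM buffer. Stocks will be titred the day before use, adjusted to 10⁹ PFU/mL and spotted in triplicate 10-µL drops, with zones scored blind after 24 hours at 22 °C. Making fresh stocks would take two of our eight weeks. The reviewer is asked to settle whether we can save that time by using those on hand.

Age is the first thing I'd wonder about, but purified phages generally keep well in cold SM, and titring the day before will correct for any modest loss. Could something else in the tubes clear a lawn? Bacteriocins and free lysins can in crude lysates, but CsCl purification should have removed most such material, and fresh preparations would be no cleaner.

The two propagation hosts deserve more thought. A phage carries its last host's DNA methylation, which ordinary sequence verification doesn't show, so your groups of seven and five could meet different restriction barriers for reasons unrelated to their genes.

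Imagine that the five salmon-grown phages come out broad and share a gene that most of the others lack. You couldn't tell whether the gene or the salmon isolate was responsible, because no phage would have been tested from both sources. Equal titres, triplicates and blind scoring would leave that ambiguity intact, so using these stocks means trusting that the hosts are interchangeable.

Their matching defence genes make that seem reasonable, and nothing in your description predicts otherwise. It took experiments, so far only a few, to show that the expectation can fail badly. A change between apparently matched hosts can take a phage from inhibiting about a tenth of a panel to well over half, and such differences can survive CsCl purification with no change in sequence. Not every phage shifts, and methylation is only the suspected explanation, but a change of that size would span your two categories.

So no, I wouldn't save the two weeks. Grow all twelve in parallel on each routine strain, purify them alike, and spot the 24 stocks side by side at 10⁹ PFU/mL as planned, which leaves six weeks for the survey and analysis. Each pair will reveal any host effect directly. Compare gene content only among stocks from the same host, and report any phage that changes category as host dependent.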